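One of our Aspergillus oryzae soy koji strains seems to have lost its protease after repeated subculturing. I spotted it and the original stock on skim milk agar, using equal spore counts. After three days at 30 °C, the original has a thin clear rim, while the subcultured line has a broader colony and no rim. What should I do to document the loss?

Reporting a loss now could mistake faster spreading for lower secretion. The broader colony may simply be covering the agar it cleared, and younger plates may hold too little enzyme to settle the matter.

Grow replicates of both for three days at 30 °C, trace their edges, then store them for seven days at 4 °C without letting them dry. Growth stalls while existing protease keeps digesting outward. Verify that the edges held, then compare halo widths: clearing diameter minus colony diameter, all divided by two. If a deficit remains, confirm it in culture supernatants.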